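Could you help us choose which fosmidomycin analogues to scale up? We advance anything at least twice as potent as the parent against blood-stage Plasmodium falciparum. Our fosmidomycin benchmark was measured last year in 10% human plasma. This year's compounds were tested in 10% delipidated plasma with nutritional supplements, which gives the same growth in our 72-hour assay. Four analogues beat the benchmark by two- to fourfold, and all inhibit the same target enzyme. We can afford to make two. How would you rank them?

Remeasure the parent alongside the analogues before choosing. Fosmidomycin itself would probably pass your advancement rule after that medium change.

When the drug blocks isoprenoid production, parasites use salvaged prenols to maintain protein prenylation. As little as 10% plasma provides meaningful protection, and removing its lipids makes fosmidomycin look about three times as potent. Matching growth misses this because salvage is dispensable without the drug. Geranylgeraniol is the likely protector, although its identity and the size of the shift are not firmly established.

Here is how I would proceed.

1. Obtain plasma from several donors and delipidate half of each donation, keeping the other half as its matched control.
2. Remove solvent by dialysis. Make up the delipidated medium with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol.
3. In that medium, center fosmidomycin on a third of last year's IC50 and cover sixteenfold above and below in twofold steps. Pilot the analogues broadly, allowing higher concentrations in whole plasma, until every curve has two plateaus.
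4. Test all five compounds in both media together. Calculate each donor's whole-to-delipidated IC50 ratio and average the logs. Measure this for every analogue, since you cannot assume it shares the parent's shift.
5. Confirm salvage with 5 µM geranylgeraniol, extending the fosmidomycin range to accommodate a rise of roughly fifteenfold.
6. Include a prenol kinase knockout if you have access to one, with concentrations reaching well over tenfold lower. Expect no rescue and little medium effect. If it shifts as much as your normal line, investigate residual solvent or another cause.

Then rank the analogues by IC50(parent)/IC50(analogue) within the same donor, medium and run. Favor those that clear your twofold bar in both media.

Label every potency with its medium. Some salvage persists after delipidation, and lipid-rich albumin also supplies geranylgeraniol, so neither reveals an unprotected IC50. These rankings will not establish performance in patients.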